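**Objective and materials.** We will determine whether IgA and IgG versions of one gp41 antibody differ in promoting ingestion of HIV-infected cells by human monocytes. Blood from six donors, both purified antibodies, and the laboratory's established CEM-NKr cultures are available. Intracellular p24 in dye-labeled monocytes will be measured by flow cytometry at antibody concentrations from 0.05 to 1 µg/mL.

**Primary analysis.** Targets will be activated primary CD4+ T cells, with 10–40% of viable cells p24-positive considered adequate. CEM-NKr cells may resist engulfment, probably owing to their size, making both isotypes appear equally inactive.

After three hours at three monocytes per target, we will calculate each donor's percentage of p24-positive monocytes, gated on no-antibody wells, and subtract the matching irrelevant isotype value.

Because reports on the line are inconsistent, a pilot will test both targets in parallel. Negative CEM-NKr results will be considered uninterpretable unless that pilot demonstrates uptake of the line.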